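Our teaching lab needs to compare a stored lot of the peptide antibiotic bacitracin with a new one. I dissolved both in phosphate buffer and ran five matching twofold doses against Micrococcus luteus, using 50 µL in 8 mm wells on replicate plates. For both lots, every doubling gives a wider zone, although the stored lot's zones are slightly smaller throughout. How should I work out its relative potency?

Fit a standard parallel-line assay to the measurements you already have. A search for an upper limit of activity matters when hydrophobic peptides are delivered in organic solvent, since heavy loadings can sometimes lose their zones. Your material is dissolved in buffer and responds more strongly at each doubling, so that concern does not apply.

For each well, subtract 8 mm from the zone diameter, halve the remainder and square it. Call this y, and plot it against log10 of the nominal dose. Check that both lots give reasonably straight lines with similar slopes.

Next, refit with a shared slope b and a separate intercept a for each lot. The stored lot's relative potency is R = 10^((a_stored − a_new)/b). An R below one means that the stored lot is weaker. Simply dividing the diameters would give the wrong answer, because diameter is not proportional to dose.

Calculate log R for each replicate, find its mean and confidence interval, and convert back. State the dose range over which you made the comparison.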